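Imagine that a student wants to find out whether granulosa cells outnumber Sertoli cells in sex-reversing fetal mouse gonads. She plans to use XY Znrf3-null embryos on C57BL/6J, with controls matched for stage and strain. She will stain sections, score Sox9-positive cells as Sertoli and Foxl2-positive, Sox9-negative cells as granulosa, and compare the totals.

**1. Why might her granulosa total be too high?**

At E12.5–14.5, these gonads contain a greatly expanded population of supporting-like cells, which express Pax8 and have more Foxl2 than in wild-type testes. Her Sox9-negative rule might remove some of them, but how many is not established.

**2. How can she find out how much this matters?**

She should examine a few mutant and control gonads by Foxl2/Pax8/Sox9 RNAscope, verify that weak Pax8 is detectable over negative-control background, and count the Pax8-positive cells among those meeting her granulosa rule. Weak cells must be included, because the supporting-like cells with most Foxl2 have least Pax8. This measures ambiguity, since other cells express Pax8 and the faintest supporting-like cells may escape detection.

**3. What should she then report?**

She should present her totals as marker-defined in either case. If the same population is larger whether or not the ambiguous cells are included, she keeps her original count. If the answer depends on them, she should first try co-staining all her samples and list Foxl2-positive cells with and without Pax8 separately.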